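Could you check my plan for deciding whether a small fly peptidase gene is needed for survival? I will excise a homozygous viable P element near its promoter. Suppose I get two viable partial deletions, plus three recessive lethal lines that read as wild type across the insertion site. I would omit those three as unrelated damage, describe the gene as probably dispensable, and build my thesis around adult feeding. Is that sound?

Not yet. Your partial deletions might retain function, while the omitted lines might show that the gene is essential. A lethal excision with a clean site can still be allelic to the target and carry a tiny indel 1–2 kb away. Such indels are known from only one insertion, at *acal*, so test your lines before assuming either answer.

Cross all three, and the parental stock, to a deficiency spanning the gene. Where line and parent both complement, outcross and check that the lethality recombines away.

Where only the excision fails, test it against independent alleles and mutations in adjacent genes. Collect nonfluorescent embryos from a GFP-balanced stock and sequence the whole gene with its flanks, even where bands look normal. Compare with the parent, background strain, reference and other alleles. A unique change confirmed by fresh PCR is a candidate, since the real lesion could lie elsewhere nearby. Then test transgenic rescue to tie the lethality to the region.

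Hold back the claim of dispensability until you have scored those crosses.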